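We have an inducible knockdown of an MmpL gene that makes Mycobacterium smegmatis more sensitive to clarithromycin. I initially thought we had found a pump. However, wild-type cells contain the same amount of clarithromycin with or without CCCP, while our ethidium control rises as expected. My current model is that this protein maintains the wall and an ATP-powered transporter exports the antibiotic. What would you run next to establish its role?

Your MmpL could still be the pump. Ethidium can respond to a CCCP dose that fails to expose another substrate's efflux, so the flat result does not favor ATP-powered export. Support for this caution is slim, but your strain lets you check directly.

Deplete for 18–24 hours, with uninduced and non-targeting controls. Split each culture and treat one portion with 4% paraformaldehyde for an hour. A grossly damaged wall stays leaky after fixation, whereas pumping stops. In parallel ethidium samples fixed at 2%, confirm that the CCCP response disappears and a known wall defect remains visible.

Give 20 µM clarithromycin for four hours, wash twice in cold buffer, and quantify by LC-MS. After internal standard correction, divide pellet signal by the product of initial medium signal and optical density. Across replicates, compare knockdown with uninduced cells within each portion. Extra drug in both supports your wall model without excluding export. Extra drug only in live cells suggests efflux, provided uptake and breakdown do not depend on metabolism.

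Finally, express guide-resistant active and transport-inactive versions comparably, each with any operon partner. If only the active version lowers clarithromycin, the protein's activity is required.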